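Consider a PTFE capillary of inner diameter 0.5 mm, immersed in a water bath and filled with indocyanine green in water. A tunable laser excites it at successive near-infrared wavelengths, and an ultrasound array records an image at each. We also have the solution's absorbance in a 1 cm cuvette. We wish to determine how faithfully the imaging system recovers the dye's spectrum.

First compare its cross-section with neighboring, identical capillaries of copper and nickel sulfate. A ring confined to the dye indicates adsorption.

Wall area per volume is πdL/(πd²L/4) = 4/d, twenty times the cuvette's. With instrument response G, the background-subtracted whole-tube signal is therefore S = G × (A_solution + A_wall).

Copper lacks a wall term, so G = S_copper/A_copper at each wavelength. Recovering nickel's cuvette shape from S/G verifies this.

For the dye, division leaves A_wall intact. Apparent aggregation there brings the bands closer in height and adds roughly 20 nm, a tentative figure. That residual cannot be blamed on the instrument.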